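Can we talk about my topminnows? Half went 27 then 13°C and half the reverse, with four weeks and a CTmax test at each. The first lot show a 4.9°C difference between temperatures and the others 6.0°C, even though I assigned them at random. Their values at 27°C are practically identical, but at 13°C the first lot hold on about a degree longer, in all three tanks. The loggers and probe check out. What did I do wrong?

Probably nothing. This looks like a real carryover from warm acclimation. Fish generally gain heat tolerance faster than they lose it, and acclimation is slow in the cold. Four weeks would bring both groups to the same point at 27°C, but could leave those moved down to 13°C still adjusting. Agreement across all three tanks supports that.

The other candidate is lasting hardening from the warm CTmax test, since at 13°C only the first lot had been tested before. Age or season could also contribute, although the matching values at 27°C make these explanations less likely.

If you still have the first lot, keep them at 13°C and test separate subsets at six and ten weeks, ideally beside fish that have never been warmed. A shrinking gap suggests slow acclimation, while a stable one suggests a longer-lasting change. Next time, include some fish that go through 27°C without a test. If they also hold the extra degree, testing isn't the cause. Allow six to eight weeks after the move down to 13°C, checking that CTmax has levelled off. If time is short, run them all cold first, with some controls kept at 13°C to catch time and retesting effects, or use separate fish for each temperature.

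Keep your data, and report the two orders separately, because averaging only halves a carryover that runs one way. Fit temperature, order and their interaction with fish and tank as random effects, and contrast the orders at each temperature. The 6.0°C difference is probably closer to the fully acclimated response, which you can check by comparing the groups on their first tests alone.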